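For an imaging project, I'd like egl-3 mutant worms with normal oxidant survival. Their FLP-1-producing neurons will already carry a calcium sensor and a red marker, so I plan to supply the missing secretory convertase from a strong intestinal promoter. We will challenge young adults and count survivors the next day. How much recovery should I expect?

You would be making an enzyme in one place for a substrate made in another. Passage through the secretory pathway gives the two a chance to meet after release, but doesn't ensure it. Here the gut is the source and the precursor is neuronal. If they never meet, your supposedly restored worms will still be defective.

Expect little or no recovery. This can't be deduced from trafficking, but EGL-3 restores oxidant survival from FLP-1 neurons and fails from intestine. Distant rescue can happen: on slender evidence, gut expression works at least as well as neuronal expression for insulin-dependent dauer formation, possibly through secretion. Findings differ among labs and phenotypes for unknown reasons.

Check before building the imaging strain. Compare expression in FLP-1 neurons, intestine and muscle, each against non-transgenic siblings, and keep whichever restores survival. If you also want to say where EGL-3 is normally required, remove it from those cells in otherwise normal worms.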